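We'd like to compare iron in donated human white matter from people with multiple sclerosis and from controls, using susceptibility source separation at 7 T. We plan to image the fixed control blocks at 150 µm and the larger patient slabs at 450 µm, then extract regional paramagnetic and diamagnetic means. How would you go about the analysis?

Deal with the unequal voxels first. In fixed amyloid-model mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises paramagnetic values and lowers diamagnetic magnitude, imitating added iron. For your tissue and acquisition, that is a risk to test.

Crop the control k-space to 300 and 450 µm at a fixed field of view. Redo unwrapping, background removal, inversion and separation, then look for those opposing changes in identical regions. Stable means would show that it matters little there. Compare patients and controls at 450 µm using one pipeline.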